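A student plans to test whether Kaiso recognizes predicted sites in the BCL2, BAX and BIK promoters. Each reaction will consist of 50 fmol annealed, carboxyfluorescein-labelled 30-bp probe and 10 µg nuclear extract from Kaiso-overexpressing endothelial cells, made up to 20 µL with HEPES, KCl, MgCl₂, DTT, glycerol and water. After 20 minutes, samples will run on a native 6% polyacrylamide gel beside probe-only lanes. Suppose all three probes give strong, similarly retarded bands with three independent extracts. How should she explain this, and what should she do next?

A retarded band shows that something has bound the probe, without identifying the protein or its sequence preference. These reactions contain about 1 ng of DNA, the mass of 50 fmol of a 30-bp duplex, against 10 µg of nuclear protein. No carrier DNA such as poly(dI-dC) is listed, so the probe is essentially the only target for a ten-thousand-fold mass excess of protein rich in general DNA binders.

Very little of that protein would be needed to produce the result. Fifty femtomoles of a 100 kDa protein is 5 ng, or 0.05% of the extract. Abundant proteins such as Ku and PARP1, which bind duplex ends tightly, can plausibly reach that level, and they would shift any three probes of equal length to similar positions. Kaiso binding could also give similar mobilities, but overexpression does not remove the competing proteins, and independent extracts would all contain them.

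Binding to carboxyfluorescein is another possibility, although it is much less likely than binding to the DNA itself. Loss of the band with excess unlabelled probe would exclude it.

The likeliest explanation is therefore nonspecific DNA binding, which may conceal a real Kaiso complex but gives no evidence for one. She should repeat the assay after preincubating the extract with poly(dI-dC), titrated over roughly 0.5–2 µg per reaction, with a known Kaiso site as a positive control and a scrambled 30-bp probe as a negative one. The scrambled probe will probably shift just as well under the original conditions. Any surviving band should be competed by about a hundredfold excess of unlabelled wild-type probe, resist a site-mutated competitor, and be supershifted or disrupted by Kaiso antibody but not control IgG. If a predicted site depends on methylated CpG, the probe must be methylated. Only bands passing these tests would support recognition by Kaiso, after which chromatin immunoprecipitation could test occupancy in cells.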